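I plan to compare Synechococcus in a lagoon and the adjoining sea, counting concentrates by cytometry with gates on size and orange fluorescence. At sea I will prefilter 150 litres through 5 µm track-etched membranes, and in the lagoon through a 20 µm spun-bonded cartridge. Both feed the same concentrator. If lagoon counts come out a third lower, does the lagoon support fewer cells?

Best answer. Most people would fear that a coarser filter lets other plankton inflate the count, but your gates deal with that.

I would look at the fact that your groups undergo different cleanups. When each can retain a different share of the target, processing can masquerade as biology. Bacterial surfactant yields read low after extraction at the wrong pH, probably because product sticks in a layer between the liquids.

Your cartridge could similarly create the entire lagoon deficit. Despite their rating, 20 µm cartridges can give only 55–65% recovery of 1 µm cells, probably through trapping in the fibres, against about 95% for your membrane. Pleating barely helps. Try 35 µm pleated polypropylene, measure total cells in and out alongside the membrane, and use it at both sites once it matches in both waters at full volume.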